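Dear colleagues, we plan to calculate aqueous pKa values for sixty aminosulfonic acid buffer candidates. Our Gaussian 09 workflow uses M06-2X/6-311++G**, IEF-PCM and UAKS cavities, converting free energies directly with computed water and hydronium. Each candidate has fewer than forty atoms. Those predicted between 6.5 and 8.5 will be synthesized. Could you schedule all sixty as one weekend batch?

Before booking it, we should consider that your fixed cutoff relies on absolute continuum energies for ions. Electron-rich groups shed some density beyond the model's cavity, and different solvers account for it differently. The resulting bias can move an entire series across a selection threshold.

For ordinary amino acids, your settings can overestimate pKa by around two units, probably in part through this effect. Your candidates also form zwitterions and anions, so we suspect that useful buffers could be rejected as too basic. That has not been established for sulfonates.

We suggest two bookings, starting with known analogues such as taurine, MES and MOPS. Run your method alongside D-PCM with explicit escaped-charge compensation, which improves amino acid errors by about 0.5–1 unit and loses its lead if uncompensated. Retain your basis and set `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Each method needs its own water and hydronium energies. If the benefit carries over, D-PCM should show smaller positive errors. Then book the sixty with whichever performs better, widening your selection window to reflect its scatter.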